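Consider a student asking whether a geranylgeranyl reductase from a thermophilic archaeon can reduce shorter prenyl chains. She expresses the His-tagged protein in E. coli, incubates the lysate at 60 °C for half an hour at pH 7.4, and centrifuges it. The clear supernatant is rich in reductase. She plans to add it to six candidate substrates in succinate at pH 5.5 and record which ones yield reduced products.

Her plan assumes that solubility after heating carries over to the assay. However, heat-enriched reductase can largely come out of solution at pH 5.5. An empty product trace might then reflect missing enzyme and say nothing about chain length.

She should instead bind clarified, unheated lysate to a little cobalt or nickel resin and wash with neutral buffer. She should elute in a small volume of 10 mM phosphate, 50 mM NaCl and 25 mM EDTA at pH 7.4, as recovery is poorer at pH 5.5. The enzyme first meets acid when the reactions are mixed with 100 mM succinate, and the final pH is then measured.

Support for this choice is qualitative and confined to one enzyme, and the mechanism is unknown. She should therefore rehearse the assay with one aliquot, matching pH, concentration, temperature and duration. After centrifugation, SDS-PAGE should place the reductase in the supernatant with little in the pellet. Once a known substrate also turns over, a negative result with a shorter chain becomes informative.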